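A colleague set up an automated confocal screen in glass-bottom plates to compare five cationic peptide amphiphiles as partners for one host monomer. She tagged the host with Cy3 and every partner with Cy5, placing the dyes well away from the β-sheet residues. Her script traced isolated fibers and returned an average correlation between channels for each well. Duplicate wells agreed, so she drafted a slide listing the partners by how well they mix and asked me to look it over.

The slide could credit the peptides with differences that the labels caused. A pair's correlation can change in both mean and distribution when Cy3 and Cy5 trade places, even with remote attachment and only 5 mol% labeling. Duplicate wells share any such error, and tracing more fibers will not reduce it. The dyes may disturb each monomer's interactions differently, although that explanation is unproven and her monomers could be less sensitive.

My main request was therefore a second plate with Cy5 on the host and Cy3 on the partners. The complete design takes twelve conjugates and ten co-assemblies. Each blend should be combined in hexafluoroisopropanol, dried, taken up in dilute acid and slowly titrated with base until circular dichroism (CD) near 220 nm stops changing. Otherwise, remaining micelles will confuse the later measurements.

Her script should retain the zero-shift normalized cross-correlation of every fiber, without pooling or averaging the plates. If partners change places, or the shift between assignments approaches the differences between partners, she should use the images only to spot self-sorting or large blocks.

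The list itself should come from two dye-free experiments. First, she should measure plateau CD across blend ratios at constant total concentration and subtract xθhost + (1 − x)θpartner, the pure signals weighted by host mole fraction x. A remainder exceeding replicate error points to mixing. No remainder points to segregation, unless the pure signals are too alike to tell.

Second, she should dilute equimolar blends and pure polymers 100-fold into D2O, verify that fibers remain, and collect mass spectra over minutes to days. For each mass-resolved monomer, she should fit the fully deuterated fraction to f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), with a the fast-exchanging share. Curves that draw together indicate mixing, while curves that stay apart indicate segregation.

The revised slide should give only the qualitative order that both experiments support, since neither measures block length.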